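Estimate the residual variance of a GEBV

Genomic estimated breeding values (GEBV) are often validated through their genetic correlation with a phenotype in a bivariate model. An error-free GEBV is a sum of additive marker effects, with an expected heritability of 1 under a correct pedigree, so it is tempting to fix its residual variance and covariance near zero. That assumption is unsafe. In beef cattle with imputed genotypes and recorded pedigrees, estimated GEBV heritability can be as low as about 0.4.

A workable approach is to estimate the residuals by bivariate REML. Use genotyped animals outside the training set, remove those that do not match the pedigree, and build the relationship matrix from at least three ancestral generations where available. Pre-adjust phenotypes and drop single-record contemporary groups. Fit a mean for the GEBV and contemporary group for the phenotype, adding maternal genetic and permanent environmental effects for 200-, 400- and 600-day weights. Estimate both additive variances, their covariance and both residual variances. Include the residual covariance only when some animals have both a GEBV and a phenotype. This costs at most two extra parameters and exposes GEBV variation that does not follow the pedigree, whatever its source. Whether it also improves the estimate of prediction accuracy is unknown.

Genotyping, imputation or pedigree errors are possible explanations for low heritability. Weak pedigree links could also distort the variance partition even with correct genotypes, in which case a free residual could absorb real genetic variance.

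Read the GEBV heritability from the same fit: a value near 1 with a small standard error means a near-zero residual is adequate. If it is clearly below 1, examine parentage, sample identity, imputation and relatedness before naming a cause.

Among Australian seed stock cattle imputed from 50K to 800K without family information, the shortfall is clear in Limousin and less clear in Brahman. In Angus, heritability stays near 1, so imputation and recorded pedigrees do not necessarily lower it. Directly typed genotypes, family-based imputation, genomic relationship matrices and other species are untested, so assume neither full heritability nor a shortfall there.

By default, estimate the GEBV residual variance, include the residual covariance for overlapping records, and report GEBV heritability alongside the genetic correlation, both with standard errors.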